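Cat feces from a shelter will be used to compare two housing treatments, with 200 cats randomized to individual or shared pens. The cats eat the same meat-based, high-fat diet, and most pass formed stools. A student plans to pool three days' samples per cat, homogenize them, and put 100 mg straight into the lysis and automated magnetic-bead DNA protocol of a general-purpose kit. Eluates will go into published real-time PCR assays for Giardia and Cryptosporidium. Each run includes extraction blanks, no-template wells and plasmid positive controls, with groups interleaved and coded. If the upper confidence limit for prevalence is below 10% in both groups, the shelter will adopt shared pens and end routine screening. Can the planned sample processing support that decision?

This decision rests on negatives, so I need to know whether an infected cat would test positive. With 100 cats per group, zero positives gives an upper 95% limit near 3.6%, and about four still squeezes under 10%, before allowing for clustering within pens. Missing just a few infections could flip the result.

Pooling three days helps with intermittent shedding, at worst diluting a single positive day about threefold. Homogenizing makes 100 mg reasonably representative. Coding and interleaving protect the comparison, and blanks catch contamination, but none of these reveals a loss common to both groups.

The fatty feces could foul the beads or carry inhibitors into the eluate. I need evidence that each cat's eluate permits amplification, and plasmid in a separate clean well supplies none. An inhibited sample would look exactly like an uninfected cat, pushing both groups towards the shelter's threshold.

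No argument from kit chemistry tells me how much survives the washes. Limited experimental evidence suggests that most cat stools extracted this way can remain strongly inhibitory, and that a firm stool is no reassurance. As planned, the processing can't justify ending screening.

I would add a solvent cleanup ahead of lysis, since chloroform:methanol dissolves fat but little DNA. Working in a hood, the student should give 100 mg of feces 1 mL of the 2:1 mixture, mix for 30 seconds and vortex for 10. She should centrifuge at 2,000 rpm for 5 minutes, discard both liquid layers, and dry the residue for 10 minutes at 40°C before starting the kit.

This tends to recover about three cycles, though it has had little testing and often leaves some inhibition. Paired aliquots of known positives should therefore confirm that washing loses no signal. Every extract also needs an internal amplification control, compared with water in the same run, and delayed samples must be diluted or cleaned again before they count as negatives.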